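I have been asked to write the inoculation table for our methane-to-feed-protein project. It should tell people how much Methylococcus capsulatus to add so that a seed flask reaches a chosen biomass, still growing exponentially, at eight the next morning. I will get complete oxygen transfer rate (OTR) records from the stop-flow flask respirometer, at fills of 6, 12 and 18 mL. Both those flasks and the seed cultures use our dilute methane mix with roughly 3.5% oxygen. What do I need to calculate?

For an actively growing inoculum, starting biomass is X₀ = X_target × exp(−µt), with any lag subtracted from t. Since µ sits in the exponent, choosing its fitting window is my main job.

I cannot simply use everything below the plateau. On this feed, the organism's OTR eases off for hours before becoming level. Including those hours would lower µ, my table would call for too much inoculum, and the seeds could be past exponential growth by morning.

So I will graph ln(OTR) over time and regress only the earliest linear climb after the lag. I will also note the OTR at which each trace leaves that line, because the target must be reached before then. A biomass sample at that point would tell me the highest usable target.

The three fills let me check what caps the curves. Plateaus that drop with increasing volume and lie near kLa times oxygen saturation mean oxygen transfer limitation, provided methane uptake is comfortably under its transfer capacity.

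I will build the table on the early slope and allow only targets inside the straight stretch for each fill.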